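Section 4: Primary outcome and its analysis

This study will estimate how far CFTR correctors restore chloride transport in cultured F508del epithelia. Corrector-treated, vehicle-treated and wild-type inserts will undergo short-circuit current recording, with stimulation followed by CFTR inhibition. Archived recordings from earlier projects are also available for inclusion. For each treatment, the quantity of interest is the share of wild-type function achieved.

Recordings will enter the primary analysis only if both baths contained millimolar phosphate and the apical bath contained sodium. Phosphate raises corrector-rescued current through a sodium-dependent process without measurably changing wild-type current. Normalization therefore cannot repair its omission, which may understate lumacaftor rescue roughly two- to fourfold.

New recordings will use 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, with a compensating reduction in KCl, at pH 7.4 and 37°C. Gradients will be made with sodium gluconate, and all groups will share the same solutions. The outcome will be 100 × I(corrected)/I(wild-type), where I is CFTRinh-172-sensitive current. Vehicle values will accompany every estimate.

Eligibility of archived data will be decided from buffer records, because trace quality cannot expose the problem. Phosphate-free values will be tabulated separately as likely underestimates, with no numerical adjustment.

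As the supporting evidence is sparse, we will also estimate I(with phosphate)/I(without) on paired inserts at constant potassium, chloride and pH. We anticipate a ratio above one after correction and near one for wild-type. Neither condition will be assumed to predict clinical benefit better.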